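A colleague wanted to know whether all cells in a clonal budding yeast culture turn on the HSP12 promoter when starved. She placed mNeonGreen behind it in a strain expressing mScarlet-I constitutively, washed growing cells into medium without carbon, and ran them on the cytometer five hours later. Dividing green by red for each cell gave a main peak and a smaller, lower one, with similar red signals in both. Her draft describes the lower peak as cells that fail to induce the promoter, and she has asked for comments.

The lower peak could appear even if every cell induced the promoter equally. Glucose withdrawal strongly acidifies a subset of yeast cells, and in those cells mNeonGreen dims while mScarlet-I stays bright.

The commonly quoted pKa values look similar, but those reported in yeast are about 5.4 for mNeonGreen and 4.0 for mScarlet-I. Using fraction fluorescent ≈ 1 / (1 + 10^(pKa − pH)), a cell at pH 5 keeps roughly 30% of its green and 90% of its red. Its ratio falls about threefold. Scaling to a control's median cannot repair an error confined to some cells, and exchanging the colors would make those cells read falsely high.

I recommend repeating the experiment as follows.

1. Make mScarlet-I the HSP12 reporter. This is the essential change. Confirm that the new construct responds to a known stimulus, such as mild heat shock.
2. Exclude doublets and budding cells, then divide each cell's red fluorescence height by its forward-scatter height (FSC-H). Size provides an imperfect but useful proxy for general expression.
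3. Starve constitutive controls for both proteins in parallel. Check that red correlates with FSC-H and that red/FSC-H has one peak. If constitutive green splits, the original split is no evidence of failed induction.
4. Add pHluorin2 to the red reporter strain, leaving out mNeonGreen because their spectra overlap. Divide violet-excited by blue-excited green emission. Lower values mark more acidic cells.
5. Sample at about four and eight hours, fit a two-component Gaussian mixture to that pH signal, and compare red/FSC-H between the groups.

The quenching explanation is an inference and the threefold estimate is illustrative, so her own controls matter. Only a difference that survives the new readout deserves a regulatory interpretation, and even then she should consider that acidic cells also grow less well.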